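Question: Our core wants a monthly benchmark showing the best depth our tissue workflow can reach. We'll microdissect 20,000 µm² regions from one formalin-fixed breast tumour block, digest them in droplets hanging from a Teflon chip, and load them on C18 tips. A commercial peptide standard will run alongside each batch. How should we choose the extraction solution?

Best answer: Instrument drift is the usual headache, but your peptide standard will reveal it.

The less obvious issue is that standard low-input recipes assume a vessel with walls. Take away most of the surface, and an ingredient that guards against surface losses may do more harm than good.

For you that means the customary detergent, dodecyl maltoside (DDM), which probably has little adsorption to block on this chip. Include it by habit and your benchmark could be reproducibly low, with nothing in the monthly chart to tell you. Protein identifications from hanging droplets can be highest in its absence and diminish with dose, although the cause is unknown and not every lab agrees.

Begin with 13 µL of 25 mM triethylammonium bicarbonate in water per region. Before locking the procedure, compare that with the same solution containing 0.02% and 0.1% DDM, on at least five matched regions each, searched separately. Check both depth and coefficients of variation, and adopt the detergent-free solution unless your own numbers favour another.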